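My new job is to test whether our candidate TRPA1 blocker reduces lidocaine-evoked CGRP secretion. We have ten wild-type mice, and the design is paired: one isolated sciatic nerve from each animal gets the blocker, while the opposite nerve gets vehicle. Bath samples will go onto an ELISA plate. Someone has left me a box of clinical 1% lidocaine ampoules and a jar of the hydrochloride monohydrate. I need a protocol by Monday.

The ampoules look convenient, but 1% is about 37 mM. Already at 30 mM, normal nerves release less CGRP than at 10 mM, and a channel-independent route appears, drawing partly on internal calcium stores. A good blocker could look ineffective, and pairing would do nothing to prevent that. I will use 10 mM, where losing TRPA1 removes roughly nine-tenths of release.

I will dissolve the powder at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium and confirm pH 7.4. After a 30-minute wash at 32°C, each nerve gets five minutes each in buffer, buffer, lidocaine and buffer at that temperature. Blocker or vehicle will be present before and during stimulation. Because responses can desensitise, each nerve is stimulated once.

My response measure is fraction three minus fraction two, compared within animals by a Wilcoxon signed-rank test. Near-complete suppression would not prove selectivity for TRPA1, since losing TRPV1 looks the same. With any spare nerves, I will check that removing external calcium prevents the response.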